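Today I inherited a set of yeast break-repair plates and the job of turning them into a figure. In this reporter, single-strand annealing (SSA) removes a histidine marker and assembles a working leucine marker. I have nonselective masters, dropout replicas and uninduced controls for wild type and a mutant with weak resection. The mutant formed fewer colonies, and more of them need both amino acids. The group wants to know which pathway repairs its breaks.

My first impulse is to label the His− Leu− column "end joining". But the replica tells me only that those cells did not grow. They could hold a correctly rebuilt marker, perhaps silenced or in cells that lag after slow repair. I could be missing SSA in that entire column, and neither matching replicates nor extra incubation would exclude it. The figure depends on their DNA.

1. I will label the class unassigned and pick at least 10–20 colonies per strain from the masters.

2. I will amplify and sequence their junctions beside parental and Leu+ controls. A complete leucine marker with the intervening DNA gone means SSA. End joining needs its own visible junction, and a failed PCR stays unresolved.

3. With f as the fraction tested that carry the SSA product, I will calculate SSA among survivors as (His− Leu+ + f × His− Leu−) / all colonies, correcting for uninduced background. Each strain gets its own f and binomial interval. If a minority pathway matters, I need more clones.

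4. I will run a fresh induction and follow cutting by qPCR across the break, relative to an uncut locus.

5. In those samples I will measure the rebuilt junction by qPCR, dividing by each strain's late value, say at 24 hours. That shows timing without needing marker expression. I must read it beside the cutting curves, since slow cutting also delays product.

6. I will give survival, timing and junction type separate panels. Fewer survivors and late product with normal junctions would support inefficient or delayed SSA, without implying more end joining.

I can also restreak confirmed SSA clones without leucine and wait longer. Recovery would suggest a lag or reversible silencing.

The evidence for this scoring error is limited, and its cause is unknown. If my sequences agree with the phenotypes, I will keep the original assignments.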